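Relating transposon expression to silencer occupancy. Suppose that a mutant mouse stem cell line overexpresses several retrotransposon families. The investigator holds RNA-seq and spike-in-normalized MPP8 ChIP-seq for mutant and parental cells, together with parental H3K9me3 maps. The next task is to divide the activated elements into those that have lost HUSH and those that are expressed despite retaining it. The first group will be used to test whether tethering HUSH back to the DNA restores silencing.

Obtain TASOR profiles from both lines before assigning any element to a group, preferably through an endogenous tag because the antibodies perform poorly. TASOR defines HUSH, whereas MPP8 also reaches chromatin independently, notably at LTR elements bound by TRIM28. An authentic target such as IAPEz can thus gain MPP8 while losing HUSH. Sorting on MPP8 would label it "expressed despite retention", exclude it from the rescue experiment, and prompt a search for a bypass mechanism that may not exist.

With those profiles in hand, the analysis has five stages.

First, identify parental peaks carrying both subunits, and set aside those with MPP8 alone. H3K9me3 cannot make this distinction, since many HUSH sites lack the mark and many MPP8-only sites have it.

Second, map TRIM28 and partition the peaks by its presence, by H3K9me3 and by repeat family. Analyze LINE-1 and LTR elements separately so that contrary changes do not cancel.

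Third, compute log2(mutant/parental) from normalized signal for both subunits in every class. Assign loss or retention using TASOR, and only then join the assignments to the expression data. An activated element with less TASOR and more MPP8 belongs in the tethering experiment.

Fourth, inspect the MPP8-only peaks. If those bound by TRIM28 also gain signal, the increase probably arises outside HUSH. This does not prove that liberated MPP8 has relocated there.

Fifth, confirm by immunoblotting and co-immunoprecipitation that the mutant still contains assembled HUSH, since tethering requires a complex to recruit. Measure LINE-1 ORF1 protein as a functional readout.

Without TASOR data, TRIM28-bound elements must remain unclassified, because there is no general factor for correcting MPP8 signal. The discrepancy has been established only in mouse embryonic stem cells, and should be checked elsewhere by comparing the two subunits. Where TRIM28 is absent and they change together, MPP8 is an acceptable proxy.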